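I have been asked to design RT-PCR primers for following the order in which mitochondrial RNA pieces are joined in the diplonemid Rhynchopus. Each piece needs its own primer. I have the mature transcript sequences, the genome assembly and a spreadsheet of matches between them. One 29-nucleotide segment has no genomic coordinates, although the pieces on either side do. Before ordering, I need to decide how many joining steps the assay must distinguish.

The usual approach would count that segment as its own piece, but I could then be assaying a junction that does not exist. In diplonemids, clustered A-to-I and C-to-U edits can make the end of an ordinary module unrecognisable to an aligner. I will first extend both neighbours, ungapped and in transcript orientation, into their adjoining genomic DNA, letting genomic A read as G and genomic C as T in the cDNA. If that covers the segment, I have one junction to assay, and my primers should avoid the edited positions.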